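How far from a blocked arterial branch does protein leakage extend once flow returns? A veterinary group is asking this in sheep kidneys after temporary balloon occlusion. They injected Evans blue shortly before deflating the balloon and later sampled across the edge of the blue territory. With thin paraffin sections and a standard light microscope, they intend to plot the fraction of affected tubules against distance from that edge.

Immunostain for albumin, then plot the fraction of tubules with luminal or diffuse cytoplasmic staining in each distance band.

The reason follows from the dye's journey. Returning blood carries it into vessels, so blue red cells trace reperfusion. Labeled albumin then escapes and colors the bulk tissue. After processing and thin sectioning, that escaped color can be undetectable, although fixed albumin remains available to antibodies. A plot of blue tubules could therefore stay flat across a real boundary.

Evidence is sparse and from rats, so verify the mismatch on consecutive sheep sections.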